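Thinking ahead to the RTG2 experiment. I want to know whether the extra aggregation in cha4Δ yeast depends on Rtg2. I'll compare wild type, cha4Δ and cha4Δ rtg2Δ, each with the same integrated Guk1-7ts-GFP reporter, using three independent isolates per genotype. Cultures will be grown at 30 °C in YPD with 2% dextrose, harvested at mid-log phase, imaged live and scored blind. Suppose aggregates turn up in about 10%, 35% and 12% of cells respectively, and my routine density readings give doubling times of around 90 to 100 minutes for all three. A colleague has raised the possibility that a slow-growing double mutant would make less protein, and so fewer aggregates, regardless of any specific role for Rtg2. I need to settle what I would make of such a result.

Your colleague's mechanism is reasonable in principle, because slower translation can ease the load on chaperones. It needs the double mutant to be appreciably slower, though, and your doubling times differ by about 10% at most. That small change would have to remove 23 of the 25 percentage points of extra aggregation. Wild type and cha4Δ also grow at much the same rate while differing 3.5-fold, so growth is not tracking the phenotype.

Could the density readings hide a defect? Optical density works as a growth measure for dispersed cells of stable size in exponential culture, which is what you should have. A constant size difference would change the conversion to cell number but not the doubling time. Normal growth is also believable for this mutant. Loss of Rtg2 matters most when respiration is impaired or glutamate is scarce, and YPD supplies ample glucose and glutamate.

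Counting foci also assumes comparable amounts of reporter, and Rtg2 loss could lower those without slowing growth. With the same integrated construct and no obvious reason for it to respond to retrograde signalling, a large drop seems unlikely. Whole-cell fluorescence from your existing images gives you a quick check.

I would read the result as showing that nearly all the extra aggregation in cha4Δ depends on Rtg2 under these conditions, and I would set the slow-growth explanation aside. It would not yet show that cha4Δ activates retrograde signalling, or that Rtg2 acts only in that background. Adding rtg2Δ alone would tell you about the latter: a value near 10% would indicate selective suppression, whereas a much lower one would suggest that Rtg2 influences aggregation generally. CIT2 expression and an RTG1 or RTG3 deletion would then test whether the canonical pathway is involved.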